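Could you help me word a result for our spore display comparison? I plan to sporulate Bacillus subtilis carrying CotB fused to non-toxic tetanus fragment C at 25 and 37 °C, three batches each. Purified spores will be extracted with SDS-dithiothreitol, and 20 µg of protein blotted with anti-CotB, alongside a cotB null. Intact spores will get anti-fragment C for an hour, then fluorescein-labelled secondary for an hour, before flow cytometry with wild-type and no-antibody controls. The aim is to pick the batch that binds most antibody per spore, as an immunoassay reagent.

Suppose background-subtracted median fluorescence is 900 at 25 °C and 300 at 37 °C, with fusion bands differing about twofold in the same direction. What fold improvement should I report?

Flow cytometry on intact spores measures antibody bound to accessible fragment C, spore by spore, whereas the blot measures extractable fusion per 20 µg of protein. Temperature could alter extraction or bury epitopes, which would matter if you were claiming total fusion content. Your aim is antibody binding, however, and buried protein contributes nothing to that. Better exposure is as useful as greater abundance, and the blot need not give the same ratio.

Report threefold (900/300), with the spread across batches: “Spores produced at 25 °C gave threefold higher background-subtracted median anti-fragment C fluorescence than those produced at 37 °C, with about twofold more extractable fusion protein.” Choose the 25 °C spores.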